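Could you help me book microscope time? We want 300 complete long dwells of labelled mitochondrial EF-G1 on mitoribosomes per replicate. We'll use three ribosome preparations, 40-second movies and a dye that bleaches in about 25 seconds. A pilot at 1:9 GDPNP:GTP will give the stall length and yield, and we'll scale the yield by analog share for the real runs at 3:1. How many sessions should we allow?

I wouldn't book from that pilot, because you'd be carrying a duration from one mixture of competitors to another. When an enzyme can swap ligands in mid-stall, every vacancy is a fresh contest between the one that frees it and the one that holds it. More blocker then means more rounds of waiting.

Your factor needs its own test, but if it behaves this way, stalls at 3:1 will often outlast the dye or the movie, and you'll book too little time. The slow fraction needn't match the analog share either.

The precedent is bacterial EF-G, which probably escapes by trading GDPNP for GTP on the ribosome. Its stalls lengthen severalfold over your range, to something like 15 to 20 seconds. Make your pilot a titration at 1:9, 1:2 and 3:1, with constant total nucleotide and a GTP-only control. Dim the light, record for several minutes, and treat truncated dwells as censored. Fit slow lifetime and slow fraction separately at each ratio, since a rising lifetime would support exchange. Then choose the ratio giving the most complete long events per movie, and calculate your sessions from that count.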